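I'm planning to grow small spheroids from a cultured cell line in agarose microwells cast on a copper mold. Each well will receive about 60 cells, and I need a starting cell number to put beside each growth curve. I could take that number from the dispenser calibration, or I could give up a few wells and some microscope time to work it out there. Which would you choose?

Choose the microscope. Calibration tells you what enters a well, but agarose cast on copper can hold roughly a tenth to a half of those cells on its sidewalls, most of them for days. Your 60-cell spheroid might begin with only 30.

Count several test dispenses to establish delivery, then seed about five spare wells. After about two hours, move the focus from each rim down to the bottom, counting every cell outside the aggregate. This sweep matters most, because a picture focused on the spheroid misses the cells above it. Repeat it the next day.

The starting number is the delivered count minus the outside count. Put both the seeded and starting numbers beside your curves, with the time of counting. Until then, 60 is an upper bound.

If essentially nothing lies outside the aggregates, keep your wells and use the delivered count. If cells remain behind, subtract them, and if that loss is large and lasting, try U-shaped agarose wells formed with an air jet alongside your molded ones.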